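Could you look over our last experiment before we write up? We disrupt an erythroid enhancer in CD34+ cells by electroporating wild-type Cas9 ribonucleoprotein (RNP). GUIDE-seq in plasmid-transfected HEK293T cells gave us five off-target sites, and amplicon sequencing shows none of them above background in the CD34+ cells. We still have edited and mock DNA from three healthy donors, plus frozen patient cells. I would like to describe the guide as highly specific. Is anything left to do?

Yes. You need to sequence computationally predicted sites in the CD34+ cells too. So far, you have shown only that five sites lack detectable indels.

Prolonged plasmid expression usually causes more off-target editing than RNP, which makes your screen look like a worst case. However, tag capture can miss infrequent breaks, and sites can rank differently in primary cells, perhaps because of chromatin, repair or delivery. All five hits can be clean while an unlisted site is edited.

Here is the plan I would follow.

1. Search the genome with COSMID or a similar tool, starting with up to three mismatches in the 19 PAM-proximal bases.
2. Combine the output with your five hits. Expect dozens of candidates, and keep even those that were negative in HEK293T cells.
3. Deep-sequence every candidate and the intended target in CD34+ cells. Your stored DNA will do if the nuclease, dose and electroporation match the planned treatment. Use enough DNA and reads to look for editing well below 1%.
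4. Set each site's background from the donor-matched mock. Confirm weak signals in independent donors, including your patient cells.
5. If a site is edited, try high-fidelity Cas9 and resequence it. Check that on-target indels and viability hold up, along with integration if you add a template. Shortening the guide may help at some sites and leave others unchanged.
6. Report how candidates were nominated, how many were tested with each nuclease, and the detection limit.

The evidence for such misses is thin and does not tell us how often they happen, so the expanded panel is how you find out for your guide. Even if it is clean, say that it is not exhaustive and that short amplicons miss large deletions and rearrangements. Hold back "highly specific" until you have those data.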